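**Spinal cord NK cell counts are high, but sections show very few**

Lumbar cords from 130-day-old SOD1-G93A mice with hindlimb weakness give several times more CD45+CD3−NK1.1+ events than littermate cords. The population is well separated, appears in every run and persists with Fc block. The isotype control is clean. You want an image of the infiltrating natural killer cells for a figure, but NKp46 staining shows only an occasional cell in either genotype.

**Likely cause:** The extra events may not be lymphoid at all. At this stage, microglia and CD45-high F4/80+ myeloid cells can carry NK1.1. Microglia also turn up its gene, Klrb1c, so the antibody is probably binding its proper target. Your controls test staining quality and cannot identify lineage.

**Fix:** Restain with viability dye, CD45, CD3, NK1.1, CX3CR1, F4/80, CD11b, NKp46 and CD49b. Display your original population on a plot of CD45 against CX3CR1. CX3CR1+ events with intermediate CD45 are microglia, while those with high CD45 are macrophages. Take the CD45-high CX3CR1− cells, remove F4/80+ events, and count those that are CD3−NK1.1+NKp46+CD49b+. Keep CD11b+ cells in this gate, or you will lose mature NK cells.

**Interpretation:** If the genotype difference vanishes, do not report NK infiltration. If it survives, test your section staining on spleen and inspect the meninges.

**Caution:** Some laboratories do report NK infiltration, and NK cells can lose NKp46. Check the explanation in your colony by measuring Klrb1c in sorted microglia.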